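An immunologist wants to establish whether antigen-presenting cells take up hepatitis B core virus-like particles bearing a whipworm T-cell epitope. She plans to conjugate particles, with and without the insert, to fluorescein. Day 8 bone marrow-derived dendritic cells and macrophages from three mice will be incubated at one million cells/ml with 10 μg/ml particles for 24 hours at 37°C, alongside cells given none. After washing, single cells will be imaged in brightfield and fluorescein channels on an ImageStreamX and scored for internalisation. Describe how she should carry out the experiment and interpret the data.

My first concern is whether a green cell has swallowed particles or merely bound them. Total fluorescence cannot tell me, but imaging can distinguish a surface rim from internal spots. Some surface signal will project over the cell interior, though that is unlikely to mimic widespread punctate uptake after 24 hours in these strongly endocytic cells. A brief 4°C incubation would provide a useful binding reference.

I also wonder about the label. Fluorescein dims in acidic endosomes, so I could underestimate uptake. It would have to lose nearly all its signal to change a yes into a no, which seems unlikely with many dyes per particle and continuous exposure at 10 μg/ml. Free dye could contribute signal too, but routine purification should make that minor.

I would therefore label both preparations, remove unconjugated dye by dialysis or gel filtration, and check particle integrity and dye per protein. I would incubate each mouse's day 8 dendritic cells and macrophages as planned with either particle or none, then harvest gently, wash cold and acquire several thousand cells per sample with identical 488 nm settings. After gating focused cells by brightfield gradient and singlets by area and aspect ratio, I would set fluorescein positivity against the matching untreated cells. For positive cells, I would erode the brightfield mask to exclude the edge and calculate the internalisation score, checking images to confirm that positive scores represent interior signal. I would report the percentage internalising and the median intensity for each mouse.

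I expect both cell types to take up both particles. Internal puncta above untreated background would establish uptake, and similar results with and without the insert would show that the epitope does not prevent it. I would treat brightness differences as approximate, and test epitope presentation separately with a T-cell assay.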